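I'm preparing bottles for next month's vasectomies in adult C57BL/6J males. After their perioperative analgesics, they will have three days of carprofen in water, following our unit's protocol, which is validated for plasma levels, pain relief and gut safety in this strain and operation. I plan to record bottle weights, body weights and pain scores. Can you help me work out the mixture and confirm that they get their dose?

Your routine plan is suitable. Bottle records give false comfort when the drug is meloxicam: about 20 mg/kg/day leaves these mice short of the estimated therapeutic range toward evening, and a five-day course damages the gut. You are using carprofen, which holds steadier, and the checks needed to trust it for vasectomy are already covered by your protocol.

To prepare it, multiply the protocol's dose in mg/kg/day by mean body weight in kg, then divide by the milliliters each mouse drinks daily. The result is the concentration in mg/mL. Follow the unit's instructions for when to start and replace the bottles.

Each day, subtract the loss from a bottle on an empty cage from each treatment bottle's loss. Taking one gram as one milliliter, multiply by the concentration and divide by the total kilograms of mouse in that cage to estimate the daily dose.

Continue your daily weights and pain scoring, give rescue medication for breakthrough pain, and call the veterinarian about poor drinking or marked weight loss. No new validation is needed, so go ahead with the bottles.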